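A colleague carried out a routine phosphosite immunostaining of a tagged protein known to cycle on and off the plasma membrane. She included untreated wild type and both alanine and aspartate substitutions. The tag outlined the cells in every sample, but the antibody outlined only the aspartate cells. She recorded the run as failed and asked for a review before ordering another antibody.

This run may be sound. Wild-type protein can be unstained where it is most plentiful if its phosphorylated form exists only briefly elsewhere. Some antibodies also bind aspartate well, and that epitope survives phosphatases, so the mimic can stain alone. Before reordering, blot wild-type, phosphatase-treated, alanine and aspartate proteins to check recognition. Then trap the cycling protein internally and restain, treating alanine and knockout controls identically. Tag-associated internal signal gained only by wild type supports keeping the antibody, with the mimic as a detection control. It does not prove that phosphorylation causes departure.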